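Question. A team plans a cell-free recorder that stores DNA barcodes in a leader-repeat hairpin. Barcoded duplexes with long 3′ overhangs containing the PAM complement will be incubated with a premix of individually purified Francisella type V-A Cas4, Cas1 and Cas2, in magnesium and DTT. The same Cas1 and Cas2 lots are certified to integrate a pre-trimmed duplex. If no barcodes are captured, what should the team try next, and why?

Model answer. A dead integrase is the natural suspect, but activity on pre-trimmed DNA rules that out.

The recorder adds an upstream processing step and runs it in the presence of the downstream machinery. A component can be fully active in its own reaction while preventing the one that feeds it.

Here separately purified Cas1 shuts off trimming by Cas4, unlike the activation seen in some type I systems. It may bind Cas4 or shield the duplex. The barcodes remain too long to integrate, and a workable recorder might be abandoned.

The team should change the order of addition. They should treat about 10 nM duplex with about 5 µM Cas4 alone for 30 minutes at 18 °C, titrating to avoid complete degradation. They should then add 1 µM Cas1, 5–10 µM Cas2 and the hairpin for 30 minutes at 30 °C. For a one-step recorder, they should co-express and co-purify all three proteins.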